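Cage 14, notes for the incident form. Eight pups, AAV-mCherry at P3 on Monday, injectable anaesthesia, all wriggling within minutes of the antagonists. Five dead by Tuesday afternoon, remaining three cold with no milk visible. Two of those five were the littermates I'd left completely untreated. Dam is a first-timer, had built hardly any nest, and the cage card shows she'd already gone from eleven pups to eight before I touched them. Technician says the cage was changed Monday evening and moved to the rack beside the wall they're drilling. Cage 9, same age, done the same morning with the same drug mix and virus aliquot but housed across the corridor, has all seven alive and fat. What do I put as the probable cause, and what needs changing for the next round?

Put "Probable maternal neglect causing starvation and hypothermia in a first-time dam, likely worsened by a cage change and drilling." Two untreated pups died, three were lost beforehand, and Cage 9 thrived on the same drugs and virus, so the procedure is an unlikely cause, though handling may have contributed.

If the three survivors are still alive, warm them and call the vet now about fostering or euthanasia, and have the dam checked.

For the next round:

- Use proven dams, and skip litters with poor nests, missing milk spots or ongoing losses.
- House them away from the drilling, with ample nesting material.
- Mark cages for no changes or moves until about P7.
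- Check milk spots that evening and next morning, with a foster dam available.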